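Why would a dependable treatment leave its target untouched? In RNA extracted from sputum, bacterial DNA can survive a removal column. The likely reason is that the bacteria never burst in the buffer, since cracking them with ceramic beads beforehand allows their DNA to be cleared.

An antibiotic can also leave bacteria thriving inside tubing implanted in a rodent, yet reduce their numbers when the tubing is slit open. Plugs of host tissue probably keep it out. In both examples, enclosure appears to protect the target.

Keep this in mind when booking our microscopes for projects like the following.

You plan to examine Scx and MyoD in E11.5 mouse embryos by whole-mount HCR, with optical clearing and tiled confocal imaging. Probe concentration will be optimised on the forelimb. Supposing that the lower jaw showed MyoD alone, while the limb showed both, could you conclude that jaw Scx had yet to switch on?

You would be inferring absence within one enclosure from success within another. Materials differ in what they admit, and the least permeable give the lowest readings. Your probes face the antibiotic's task, and dense facial tissue probably acts as the plug. Weak Scx is present in the E11.5 jaw but escapes whole-mount detection, so you would date it late and wrongly put muscle first.

We ask that such onset claims rest on fresh-frozen sections, because neither limb signal nor more probe validates the blank. Bring us heads frozen unfixed in OCT. We will cut the whole jaw at 12–20 µm for fixation on the slide and staining of both genes. Include several embryos, no-probe controls and younger stages, continuing until the region is negative on sections.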